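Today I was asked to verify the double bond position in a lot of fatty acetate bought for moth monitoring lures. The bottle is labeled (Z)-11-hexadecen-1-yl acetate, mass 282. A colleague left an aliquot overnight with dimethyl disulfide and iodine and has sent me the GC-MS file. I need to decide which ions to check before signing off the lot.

I should read this as an ordinary bis(methylthio) adduct, with mass 282 + 94 = 376. Acetates give mainly pairs of mono(methylthio) alkenes when the oxygen-bearing carbon directly adjoins the double bond. Here the acetate is on C1 and the alkene begins at C11, so that allylic substitution is unavailable. I will look for cleavage between the two sulfur-bearing carbons, which should give m/z 117 from the alkyl end and 259 from the acetate end. If both ions track the adduct peak, I can confirm the labeled position.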